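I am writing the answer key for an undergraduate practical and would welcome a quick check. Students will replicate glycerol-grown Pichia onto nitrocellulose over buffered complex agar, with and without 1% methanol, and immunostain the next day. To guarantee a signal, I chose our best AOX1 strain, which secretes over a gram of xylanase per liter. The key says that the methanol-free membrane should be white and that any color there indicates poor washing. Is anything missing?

Students who wash perfectly may still get two equally dark membranes. With such a productive strain, modest expression after leaving glycerol can probably saturate the stain overnight. Give each group an empty-vector strain as its negative control, and judge background from that patch. To show induction, add a weak secretor across 0–1% methanol, including 0.05, 0.1 and 0.2%, where its color should build. Full staining without methanol is not well documented, so rehearse the practical, incubating the methanol-free plates separately, before finalizing the key.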